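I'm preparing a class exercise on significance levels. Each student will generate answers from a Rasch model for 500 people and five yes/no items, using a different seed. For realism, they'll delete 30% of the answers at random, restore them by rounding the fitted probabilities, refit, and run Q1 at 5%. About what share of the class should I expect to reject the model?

Missing answers usually raise the fear that weaker respondents skipped more, but your deletions are random, so that can't happen. I would look instead at the restoration, where values produced by chance are replaced with values produced by a fixed rule. A model describes how outcomes scatter as well as which is most probable. Choosing the most probable every time removes the scatter, so data built from a model's own predictions can contradict it.

Among your surviving answers, a probability of 0.4 gives yes four times in ten, and 0.6 gives it six times in ten. Among the restored ones, those become never and always. Q1 compares observed and expected counts within score groups and picks up that jump, which a second fit cannot smooth away. Expect something like four students in five to reject, where you would have wanted one in twenty. They may well conclude that the test is broken.

The rounding creates this misfit, so replace it. Have students estimate ability θ and difficulty δ from the surviving answers and calculate p = 1/(1 + exp(δ − θ)). For each blank, they should generate a uniform number between zero and one and enter yes if it falls below p. Fill only the rows with at least three answers, and keep the others as they stand. Rejections should then be close to 5%, but run the script over many seeds before class, since the exact rate depends on the implementation.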